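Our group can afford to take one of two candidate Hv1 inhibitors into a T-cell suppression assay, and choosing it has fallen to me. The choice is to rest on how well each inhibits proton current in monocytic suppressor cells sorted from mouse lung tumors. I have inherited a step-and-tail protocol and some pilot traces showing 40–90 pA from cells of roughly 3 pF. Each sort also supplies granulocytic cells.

My ranking depends most on which cells I keep and how I remove leak. A 2 GΩ seal passes around 70 pA at +145 mV, as much as my signal. Even residual leak will bias tiny tails toward zero reversal, so the inherited protocol could disqualify good cells. I will require neither a reversal potential nor a large current at moderate voltage.

First, I will prepare strongly buffered solutions with impermeant ions, at pH 6.2 for the pipette and 7.4 for the bath. Holding at −80 mV, I will sweep from −60 to +150 mV in two seconds, every 10–15 seconds. This keeps strong depolarization brief. Intolerance of long steps is only an impression, so I will log recording lifetimes.

Next, I will fit I = aV + b to each sweep between −60 and −30 mV, confirming that the segment is straight and below threshold. After subtracting that line everywhere, I will average two or three steady sweeps near +145 mV.

To establish identity, I will pass through pH 6.4, 6.2 and 5.7 and return to 7.4. The current should diminish and recover, while threshold moves up from about −15 mV by roughly 40 mV per unit. A cell qualifies if it shows this response, steady leak and baseline, and current well above subtraction error. Pilot noise and drift will set my limits.

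Then I will apply one candidate per cell, at few concentrations, and compare plateau I(drug)/I(baseline) with vehicle at matching times. ClGBI at 200 µM comes last because washout is slow, and alone it should remove about three quarters of the current.

Finally, I will measure reversal in the granulocytic cells with and without each candidate, as an indirect check for internal pH changes. Steps in those cells will also help reveal slowed or shifted gating, which ramps could mistake for block.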